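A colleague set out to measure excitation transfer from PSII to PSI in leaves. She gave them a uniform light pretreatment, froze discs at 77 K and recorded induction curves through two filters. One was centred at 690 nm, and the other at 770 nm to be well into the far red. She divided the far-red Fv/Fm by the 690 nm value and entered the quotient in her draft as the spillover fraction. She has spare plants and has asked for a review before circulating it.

Measure how Fv/Fm varies with wavelength before settling on a PSI filter. Use fresh, matched discs with replication at 690 nm and in 10 nm steps between 730 and 780 nm, and collect an Fm spectrum as well.

Expect a dip around 750 nm. PSII, whose Fv/Fm is much higher than PSI's, has an emission tail that declines slowly while the PSI band drops away. By 770 nm its share is growing again, and the draft's quotient counts all of that light as spillover.

Move detection to the bottom of the dip, then estimate the PSII share, γ, that survives there. Writing R for Fv/Fm, fit the far-red points to R(λ) = RI + (R690 − RI)γ(λ), where γ(λ) = (a + bλ)/Fm(λ). The unknowns are a, b and RI, the value for PSI alone. An acceptable fit follows the dip, puts RI beneath all observations and keeps γ between zero and R/R690.

Replace the quotient with S = (R/R690 − γ)/(1 − γ). The correction depends on an assumed tail shape, so the draft should also show S across γ = 0–0.20.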